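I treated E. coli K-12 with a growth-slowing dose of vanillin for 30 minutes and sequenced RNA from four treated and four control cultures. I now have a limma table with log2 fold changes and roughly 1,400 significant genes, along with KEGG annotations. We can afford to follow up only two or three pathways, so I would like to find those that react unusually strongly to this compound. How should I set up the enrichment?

Start by learning how far each gene normally moves. Some swing widely under almost any treatment, while many essential and metabolic genes barely shift. This property is transcriptional plasticity (TP). Sorting by log2 fold change (LFC) rewards it, and shrinkage or Wald statistics only address replicate noise.

1. Download E. coli counts spanning diverse conditions, ideally 600 or more samples. Diversity matters most, and your eight cultures cannot substitute.
2. Remove genes under 150 bp, normalize by trimmed mean of M-values, and calculate reads per kilobase per million (RPKM).
3. Discard genes unexpressed in over 1% of samples or in the lowest 1% of Shannon diversity across samples. Discard samples with over 5% of genes unexpressed.
4. Calculate each gene's mean and standard deviation (SD) of log2(RPKM + 1). Fit SD against mean by LOESS (span 0.7, degree 1). TP equals the residual plus the average fitted SD.
5. Keep vanillin genes with a TP value and adjusted P < 0.05. Check that TP and |LFC| have a positive Spearman correlation. If they do not, or too few genes remain for a stable fit, skip the adjustment.
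6. Fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1), separately for induced and repressed genes.
7. Calculate score = sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value. The correlation of TP with |score| should now be near zero. If a trend remains, revisit the span.
8. Run preranked enrichment on descending scores, then on the same genes' LFC. Label pathways gained, lost, or consistent at adjusted P < 0.1.

Known regulons should score more uniformly, with gained pathways tending toward low TP and lost ones toward high TP. A lost pathway may still respond, though no more than its plasticity predicts. Pathway-level evidence is thin and superiority over Wald ranking is untested, so report that ranking too and confirm your candidates with an independent assay.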